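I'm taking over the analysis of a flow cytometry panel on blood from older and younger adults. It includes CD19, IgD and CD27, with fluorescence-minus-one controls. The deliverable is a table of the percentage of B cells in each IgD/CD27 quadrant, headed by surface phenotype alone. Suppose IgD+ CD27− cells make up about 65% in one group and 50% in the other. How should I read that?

The usual approach is to draw quadrants and call IgD+ CD27− cells naïve, and its flaw is that two markers don't establish a cell's history. When human blood B cells are gated on CITE-seq signals, that quadrant can hold many cells classified as memory. Labs differ on this, and the limited evidence from fluorescence sorting looks much cleaner. If I were claiming that these cells had never met antigen, I would check receptor mutations in our own fractions.

But my table only counts surface phenotypes. A cell that stains IgD+ CD27− belongs in that column whatever its past, so receptor sequences wouldn't change a single entry. Narrowing the gate with more markers would discard cells I'm supposed to count.

I'll confirm against the control that CD27 resolves an IgD+ CD27+ population, gate everyone consistently, and compare the groups with donors as replicates. If the gap holds up against donor variation, I'll report that IgD+ CD27− cells are about 15 percentage points less frequent in the second group.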